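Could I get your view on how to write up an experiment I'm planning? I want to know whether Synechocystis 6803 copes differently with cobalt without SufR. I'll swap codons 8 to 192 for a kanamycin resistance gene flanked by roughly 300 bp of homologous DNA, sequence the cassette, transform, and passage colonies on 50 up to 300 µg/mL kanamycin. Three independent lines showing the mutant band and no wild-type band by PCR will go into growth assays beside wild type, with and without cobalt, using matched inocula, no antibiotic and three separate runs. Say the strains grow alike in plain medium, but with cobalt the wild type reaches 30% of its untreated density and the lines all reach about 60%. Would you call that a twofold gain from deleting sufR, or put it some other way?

Synechocystis carries many chromosome copies, so kanamycin passaging has to drive out the wild-type version. Could a few survive? PCR readily amplifies a minority template, and you'll have three independent lines with no wild-type band. Any trace below detection would tend to restore wild-type behaviour and shrink the difference, so I'd treat these as knockouts. Since growth in plain medium matches, the percentages compare directly.

So yes, twofold is fair, provided you name the measurement: "Deleting sufR roughly doubled the density reached in cobalt, from 30% to 60% of untreated controls." Give the cobalt concentration, time point and spread across lines and runs.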